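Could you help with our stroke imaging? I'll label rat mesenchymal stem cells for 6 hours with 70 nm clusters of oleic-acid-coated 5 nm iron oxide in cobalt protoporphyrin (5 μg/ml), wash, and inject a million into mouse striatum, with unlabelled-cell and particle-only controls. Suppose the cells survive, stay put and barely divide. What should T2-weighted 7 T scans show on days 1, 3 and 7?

During the six-hour incubation, your cells should take the clusters into endosomes and pass them to lysosomes. Washing removes most free material, while the internalised iron travels with the cells through harvesting and injection. Even a rough loading of 1 pg per cell would put a microgram of iron into a few microlitres of striatum, ample for strong signal loss at 7 T.

The clusters then sit at about pH 4.5 to 5, so could they dissolve before your last scan? Small cores are susceptible, but oleic acid and clustering limit access to their surfaces, and substantial breakdown generally takes weeks. Such a concentrated deposit would have to lose most of its magnetic iron to disappear. Partial dissolution is plausible within a week, but near-complete loss is unlikely, and released iron is largely stored in ferritin, which retains weaker contrast. With little division or migration, there is also little dilution.

The cells will meanwhile respond to cobalt protoporphyrin by inducing haem oxygenase-1. That may alter their stress tolerance and therapeutic effect, but the enzyme acts on haem and does not digest iron oxide, so it should not erase the label. The needle can also cause bleeding that looks dark on T2. A substantial bleed would be needed to rival this deposit, and your unlabelled-cell control will show the usual contribution.

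Expect a distinct dark, hypointense region at the injection site on days 1, 3 and 7, in the same position and of broadly similar size, perhaps with slight fading. It may look larger than the graft itself. Unlabelled cells should show little beyond a needle track and transient bright oedema. Particles alone should also produce a dark spot and may persist all week, so the scans locate the iron, while demonstrating that it remains in living donor cells requires histology.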